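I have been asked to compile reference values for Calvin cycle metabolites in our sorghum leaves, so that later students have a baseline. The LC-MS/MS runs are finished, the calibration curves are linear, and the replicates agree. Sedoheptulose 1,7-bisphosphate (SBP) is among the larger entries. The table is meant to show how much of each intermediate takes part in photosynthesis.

My calibration cannot tell me how much SBP takes part. In maize and cassava, much of that signal stays unlabelled in ¹³CO₂, implying an idle pool or an indistinguishable compound. I don't know whether sorghum does this, so I'll feed leaves ¹³CO₂ under growth conditions and sample over an hour. Provided the other intermediates label well, I'll estimate active SBP as the total times (1 − m₀), with m₀ the unlabelled fraction at the plateau after natural abundance correction. Until then, I'll mark the entry unvalidated and rest no conclusion on it.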